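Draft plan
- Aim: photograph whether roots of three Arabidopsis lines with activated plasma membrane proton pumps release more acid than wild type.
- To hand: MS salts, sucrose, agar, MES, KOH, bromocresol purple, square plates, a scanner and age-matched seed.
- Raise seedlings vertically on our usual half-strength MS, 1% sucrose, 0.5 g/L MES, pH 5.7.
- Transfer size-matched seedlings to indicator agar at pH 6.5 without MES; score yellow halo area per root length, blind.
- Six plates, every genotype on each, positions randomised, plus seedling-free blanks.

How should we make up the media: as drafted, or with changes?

The ingredient that could hide acid release is MES, and you have already left it out of the plates where acid is measured. Bromocresol purple turns from purple towards yellow between about pH 6.8 and 5.2, so starting at 6.5 leaves the roots most of that range to work through.

Could the growth medium still affect the comparison? At 0.5 g/L, MES is about 2.5 mM, so a microlitre clinging to a root brings over only a few nanomoles. That film is at pH 5.7 and might leave a faint initial mark, which seedling-free blanks would not reproduce. But every genotype comes from the same medium, and size-matched roots should carry similar amounts. Even if a hairier root holds a little more, it is a single small dose that diffuses away while the living root keeps pumping. Removing MES from the growth plates would arguably be worse, since each line could then shift its own surroundings and reach the assay with a different pH history.

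Activated pumps can also change growth, and a larger root could make a larger halo without being more active. Size matching and dividing by root length deal with most of that. Any remaining difference in thickness or hairs would matter for a claim about activity per pump, but you are asking only whether the roots release more acid. Sucrose supports respiration, and therefore some acidification by carbon dioxide, but all the lines receive the same supply, and it helps fuel the pumping you want to see.

As for the plates themselves, agar depth, dye concentration and scanner illumination can all alter apparent halo area. With every genotype on every plate and positions randomised, none of these should consistently favour one line. The blanks will show any spontaneous colour drift, and blind scoring protects the judgement of where a halo ends.

Make up both media as drafted: your usual MES-buffered half-strength MS with sucrose at pH 5.7 for growth, and the indicator agar at pH 6.5 without MES.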